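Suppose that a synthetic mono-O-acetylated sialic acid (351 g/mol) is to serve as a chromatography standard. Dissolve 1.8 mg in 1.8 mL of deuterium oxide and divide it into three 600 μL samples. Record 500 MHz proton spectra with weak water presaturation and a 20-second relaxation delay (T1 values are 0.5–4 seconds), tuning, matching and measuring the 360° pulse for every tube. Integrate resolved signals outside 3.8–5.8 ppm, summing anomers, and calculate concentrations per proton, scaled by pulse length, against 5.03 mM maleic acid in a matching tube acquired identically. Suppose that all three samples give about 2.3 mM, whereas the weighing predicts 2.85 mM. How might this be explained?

The weighed portion most likely contained only about 80% of the expected compound, and 2.3 mM is the concentration to use. The missing amount is roughly 0.35 mg.

Synthetic sialic acids are often hygroscopic and retain water, salts and counterions, which add mass without adding to the integrated signals. Weighing only 1.8 mg can also contribute error. All three samples came from one weighing, so they share any such shortfall.

Could the separate reference tube or water suppression account for it? Tuning, matching and scaling by the measured pulse length correct for differences in probe response, and matching tubes keep the observed volume nearly equal. The 20-second delay is five times the longest T1, giving over 99% recovery. Weak presaturation mainly affects signals near water at about 4.8 ppm, and these were excluded. The remaining errors should total a few percent, far short of the 19% gap.

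The chromatography standard should therefore be assigned its NMR concentration, since relying on the weight would inflate later results by about 24%.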